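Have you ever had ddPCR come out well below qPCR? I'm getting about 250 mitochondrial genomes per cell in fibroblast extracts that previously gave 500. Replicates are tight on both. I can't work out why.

An almost exactly twofold gap makes me suspect the calculation first. Copies per diploid cell are twice the ratio of mitochondrial to single-copy nuclear target, so a raw ratio of 250 means 500 per cell. Check that both methods use that factor, that the software's reference copy number is two, and that any separate dilutions are included. An X-linked reference in male cells also changes the factor.

If the arithmetic holds, droplets may be undercounting because mitochondrial genomes are linked together or amplify poorly as intact circles. Digest about 200 ng for an hour with 10 U of an enzyme that cuts mtDNA outside both amplicons, and compare it with undigested DNA. A rise means you should digest routinely. Run two dilutions in low-bind tubes, making sure the mitochondrial wells have plenty of negatives.

If nothing changes, I would suspect the qPCR. Twofold is only one cycle, easily produced by unequal efficiencies or a supercoiled plasmid standard, and tight replicates do not reveal that bias. Measure your linearized standard by ddPCR, then run the same extracts on both platforms with the same primers, which also controls for changes during storage.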